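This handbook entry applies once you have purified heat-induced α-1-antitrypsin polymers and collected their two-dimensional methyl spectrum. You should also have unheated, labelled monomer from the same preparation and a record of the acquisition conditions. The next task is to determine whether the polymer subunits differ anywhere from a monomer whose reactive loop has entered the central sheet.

1. Select chymotrypsin to cleave the monomer, because its P1–P1′ cut lets the whole strand insert. Do not substitute Glu-C for its better yield. Its product is missing four strand residues, which moves methyls at sheet A's base by up to around 0.3 ppm and mimics a subunit contact.
2. Allow ample protein and test a small digest, since much becomes covalent complex and enzyme batches vary.
3. Combine 1 part bovine chymotrypsin with 1.5 parts antitrypsin by moles. After a night at 37 °C, add a serine protease inhibitor cocktail to prevent further cutting.
4. Purify by anion exchange in 20 mM Tris, pH 8.0, over 0–1 M NaCl. Screen by SDS-PAGE, because complex and intact monomer would add peaks. Verify the site by mass spectrometry.
5. Reproduce the polymer's buffer and temperature, as both affect shifts.
6. Map Δδ = √[ΔδH² + (ΔδC/4)²] to locate differences. An overlay demonstrates a common fold without proving a linkage.
7. Check each new polymer type separately. The procedure is best supported for small, largely circular, heat-induced species, and denaturant-induced material may differ.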